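A label that survives leaving its source can make other cells look like that source. In mice with fluorescent tumours, resident cells of the draining lymph node collect the fluorescent protein even when no cancer has spread, and can be scored as metastases. Holding a protein does not show that a cell has the gene for it.

Keep this in mind when accepting samples for the archive.

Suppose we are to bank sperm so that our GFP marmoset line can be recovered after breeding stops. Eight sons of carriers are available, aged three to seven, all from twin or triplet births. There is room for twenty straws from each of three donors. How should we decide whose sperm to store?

Selecting green samples would repeat the lymph node error. Blood cells acquired from a carrier littermate are, like the tumour, a separate source of protein, and sperm may be the recipients, although transfer is unproven. We could store straws that cannot restore the line.

The evidence is limited, but a non-carrier's sperm can be about one-third positive after careful gating, with no transgene detectable in their DNA. In the node, the misleading cells can be stained and excluded. Here they are the very cells we want, so test DNA.

1. Culture each candidate's skin fibroblasts, freeze, thaw and reculture for at least five days to deplete blood cells.
2. Process cultures from females with male littermates alongside. They should lack the Y-linked gene SRY.
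3. Run transgene PCR on fibroblasts and sperm, with host-gene, positive and negative controls.
4. Retest weak or conflicting results with purified sperm.
5. Bank only donors positive in both.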